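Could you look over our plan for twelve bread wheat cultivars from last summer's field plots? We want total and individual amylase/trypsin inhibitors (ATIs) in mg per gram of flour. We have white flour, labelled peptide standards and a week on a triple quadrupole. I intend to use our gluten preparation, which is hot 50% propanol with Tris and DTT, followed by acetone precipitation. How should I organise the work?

Switch the extraction to ammonium bicarbonate. ATIs are salt-soluble and form only a few percent of flour protein, so your preparation can recover nearly all the protein yet give a lower ATI total. It particularly under-recovers 0.19, 0.53 and the amylase/subtilisin inhibitor WASI, and you should expect no compensating gain in CM types.

1. Extract 50 mg flour twice with 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8, for 30 minutes at room temperature.
2. Pool the supernatants and dry them under vacuum.
3. Redissolve in equal volumes of Tris buffer (pH 8.5) and 1-propanol, and add your standards.
4. Reduce, alkylate, dry and digest overnight with trypsin.
5. Measure peptides whose specificity you have checked manually. Multiply nanomoles in the whole extract by molecular mass in kDa and divide by milligrams of flour to obtain mg/g.

Results vary between laboratories, and bicarbonate may not recover everything. Before committing all twelve cultivars, take three through both preparations in replicate and compare each ATI, especially 0.19 and 0.53.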